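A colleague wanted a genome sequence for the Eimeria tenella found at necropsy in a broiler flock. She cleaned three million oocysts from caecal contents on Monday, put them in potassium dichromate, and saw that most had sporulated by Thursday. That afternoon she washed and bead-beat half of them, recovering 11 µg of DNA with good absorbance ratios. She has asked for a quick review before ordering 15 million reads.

Hold the order, because this extract may give almost no parasite reads. A million sporulated oocysts contain about 0.5 µg of DNA, so hers could supply only 0.75 µg. The remainder is probably chicken and bacterial DNA that survived cleaning.

She should keep the other half in 2% potassium dichromate at about 21°C, with agitation, until five weeks after harvest. That can raise nuclear coverage by tens of times, probably because the foreign DNA decays. Most of the improvement comes well after sporulation, and freezing would be expected to stop it. Waiting carries no meaningful organellar penalty, since mitochondria and apicoplasts contribute only about 6% of parasite DNA.

She can then wash out the dichromate, bleach if she wishes, and break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts. She should expect less total DNA and check its mapped fraction in a shallow pilot.

The evidence for this timing is thin. Weekly qPCR on small aliquots will show when parasite nuclear copies per nanogram level off.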